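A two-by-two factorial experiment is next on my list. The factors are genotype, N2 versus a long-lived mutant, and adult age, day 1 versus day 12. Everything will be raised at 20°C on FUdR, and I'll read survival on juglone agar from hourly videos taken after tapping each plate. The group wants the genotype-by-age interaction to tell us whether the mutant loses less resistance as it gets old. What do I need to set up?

I need more levels of age. On acute juglone plates, N2 raised this way gains resistance until roughly day 3, and survives worse on day 1 than on day 12. An interaction built from those two ages would mix the early gain with the later loss. Filming the plates changes none of that. I also can't assume that the mutant peaks when N2 does.

1. I'll stagger synchronized cohorts of both genotypes so that days 1, 3, 5, 8 and 12 fall on one date, with 25 µM FUdR from adulthood to stop internal hatching. Labs don't all get the same age profile, so this first series will establish ours.
2. For every genotype, age and stressor, I'll allow at least three biological replicates of 20 worms.
3. I'll record fresh 240 µM juglone plates hourly. Alongside them I'll run 2 mM paraquat with 25 µM FUdR, scored daily, and 37°C heat, scored hourly for 8 hours.
4. I'll repeat days 1 and 2 without FUdR on juglone and heat. The early juglone rise in N2 happens with or without the drug, but FUdR can improve heat survival. If it reorders the ages, I'll present the conditions separately.
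5. I'll use repeated measures ANOVA for the hourly data and log-rank tests for paraquat, then line up the age rankings. In N2, paraquat resistance also peaks near day 3, without the unusual day 1 weakness, while day 1 is a sound reference for heat.
6. I'll calculate loss as peak survival minus day 12 survival, separately for each genotype and stressor.

I expect N2 to top out on juglone at day 3. If so, the main experiment will compare its loss from day 3 to day 12 with the mutant's loss from its own peak to day 12. I'll start the oldest cohorts first.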